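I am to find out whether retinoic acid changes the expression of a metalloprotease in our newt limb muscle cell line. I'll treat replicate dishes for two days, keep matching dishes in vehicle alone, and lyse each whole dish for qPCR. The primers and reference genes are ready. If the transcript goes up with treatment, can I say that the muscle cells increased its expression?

With a piece of adult newt blastema, I would hesitate. Nucleated red cells accumulate in its vessels and can supply transcripts that seem to belong to the limb's own cells. Since that finding varies from lab to lab, I would check erythrocytes and sections myself.

These dishes, though, hold a cell line with no blood in it, so any change belongs to the cultured cells. I'll normalize to the reference genes, compare treatment with vehicle across independent cultures, and describe a reproducible rise as increased expression by the muscle cells.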